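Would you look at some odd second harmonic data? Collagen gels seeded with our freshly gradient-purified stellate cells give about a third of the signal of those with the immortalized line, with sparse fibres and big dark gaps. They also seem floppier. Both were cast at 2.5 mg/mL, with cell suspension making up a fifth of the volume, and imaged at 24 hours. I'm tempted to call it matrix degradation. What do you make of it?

I suspect those gels never assembled properly. Was your gradient iodixanol (OptiPrep)? A few percent can stop collagen forming fibrils, and at a fifth of the volume, a poorly washed suspension could bring you close to that. Nycodenz may not behave the same way, so test whichever you used. Residual isolation collagenase is next, with degradation by the cells less likely. The line may also boost its signal by compacting its gels.

1. Cast acellular gels with fresh medium, the suspension's supernatant, and medium spiked with gradient solution at your estimated carryover. Image at 1 and 24 hours with identical settings.
2. A poor supernatant gel shows carryover. If the spiked gel matches it, blame the gradient medium; otherwise suspect enzymes.
3. For either, wash the cells twice more in ten volumes and check the final mix's pH, or culture overnight before embedding.

I'd only call it degradation if washed cells' gels start normal, then deteriorate, and GM6001 prevents it.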